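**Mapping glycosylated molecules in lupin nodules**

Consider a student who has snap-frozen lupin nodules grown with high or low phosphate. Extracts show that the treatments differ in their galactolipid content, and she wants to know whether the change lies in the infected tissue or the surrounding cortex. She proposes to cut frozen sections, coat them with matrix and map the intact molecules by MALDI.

Use fresh-frozen sections as proposed. Mount both treatments together, dry them, apply matrix and confirm on one section that the signals follow the anatomy. Formalin fixation and paraffin embedding are advisable when imaging N-glycans released from plant proteins, which may otherwise be lost or inaccessible. Even that advice rests on limited findings that differ among laboratories, and it should be tested with a pilot. Here the sugars belong to lipids that are detected intact, without enzymatic release. The ethanol and xylene used for embedding would dissolve the very molecules she wants to map.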